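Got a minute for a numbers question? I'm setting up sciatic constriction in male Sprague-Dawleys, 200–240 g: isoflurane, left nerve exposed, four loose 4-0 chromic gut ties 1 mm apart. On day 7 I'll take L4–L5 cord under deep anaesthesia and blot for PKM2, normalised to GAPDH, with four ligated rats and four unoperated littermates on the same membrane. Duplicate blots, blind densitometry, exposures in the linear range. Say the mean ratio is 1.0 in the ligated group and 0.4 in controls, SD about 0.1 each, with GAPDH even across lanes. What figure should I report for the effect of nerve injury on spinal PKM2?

Starting in the animal, your groups differ in anaesthesia, incision and muscle dissection as well as constriction, and wound input can activate spinal glia. To explain your result, though, exposure alone would have to hold PKM2 at two and a half times normal a week later. By then the isoflurane is long gone and the wound response should be subsiding, while the ligatures are still driving nerve damage and inflammation. I'd expect a small surgical contribution, although you haven't measured it. For illustration, a sham value of 0.5 would still leave a twofold effect.

At dissection, the affected left dorsal horn is pooled with less affected tissue, including the right side if you take whole cord. That dilutes a local rise. Homogenisation also merges neurons and glia, so more PKM2 per cell and more PKM2-containing cells will look alike. Any protein left in the pellet should be a similar, small fraction with thorough lysis.

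On the membrane, both groups share transfer and exposure conditions. GAPDH could rise alongside PKM2, since both are glycolytic enzymes, but that would understate the effect, and even bands at equal protein loading argue against it.

I'd report about a 2.5-fold level of PKM2/GAPDH, a 150% increase, in L4–L5 cord seven days after constriction surgery versus unoperated littermates (1.0 ± 0.1 versus 0.4 ± 0.1, mean ± SD, four rats each). A rough 95% interval is 1.8- to 3.5-fold. Most of that probably reflects the nerve injury, but keep the comparator explicit, since isolating the ligatures' exact share would take a sham group.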